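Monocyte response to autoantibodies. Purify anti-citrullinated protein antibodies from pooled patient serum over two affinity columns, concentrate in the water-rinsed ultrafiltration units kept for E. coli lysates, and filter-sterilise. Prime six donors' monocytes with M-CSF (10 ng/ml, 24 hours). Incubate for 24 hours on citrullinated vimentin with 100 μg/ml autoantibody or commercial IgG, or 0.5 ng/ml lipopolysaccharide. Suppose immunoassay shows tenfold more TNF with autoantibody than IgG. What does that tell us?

Consider what a monocyte meets in your autoantibody well. After a day in M-CSF, it contacts antibody bound to citrullinated vimentin, which can cluster its Fcγ receptors and induce TNF. But it also meets whatever the antibody collected in ultrafiltration units used for E. coli lysates. Water rinsing does not reliably remove lipopolysaccharide from membranes and plastic. Endotoxin aggregates are retained with the antibody and then pass through a sterilising filter. Your affinity columns come before this step, so they cannot help, and the commercial IgG never went through those units.

Within minutes, that endotoxin would engage CD14 and TLR4. TNF secretion would follow over the next few hours, leaving a signal at 24 hours that looks just like an immune-complex response. Very little is needed: at 100 μg/ml antibody, just 5 ng of endotoxin per milligram matches your 0.5 ng/ml positive control. A millilitre of bacterial lysate can contain roughly tens to hundreds of micrograms, so a minute carryover is enough. Bacterial lipoproteins could add TLR2 stimulation, and both signals can synergise with Fc receptor engagement.

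The tenfold difference therefore tells you that this preparation stimulates monocytes, but you cannot attribute it to the autoantibodies. Bacterial contamination is likely and could explain much or all of it. Prepare fresh antibody using new, low-endotoxin units, process control IgG alongside it, and test both for endotoxin with spike recovery. Then compare them on citrullinated vimentin, unmodified vimentin and no antigen, with FcγRIIa blockade and a TLR4 inhibitor such as TAK-242. Activity without antigen that disappears with TLR4 inhibition would point to endotoxin. A response from clean antibody that requires citrullinated antigen and Fc receptors would support the autoantibody effect.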